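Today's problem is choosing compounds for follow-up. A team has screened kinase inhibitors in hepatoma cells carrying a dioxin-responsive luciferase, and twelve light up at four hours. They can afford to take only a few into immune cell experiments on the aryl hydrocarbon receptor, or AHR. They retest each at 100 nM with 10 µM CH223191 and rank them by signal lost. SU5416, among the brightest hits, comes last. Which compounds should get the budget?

Before spending anything, ask what that ranking measures. It measures sensitivity to one antagonist, and true AHR agonists differ widely in that respect. SU5416 binds the receptor tightly and needs it to signal, yet largely escapes CH223191 in this assay. Even with a hundredfold excess, you should expect a reading close to the drug alone. The team is about to discard a potent, real agonist.

So rebuild the shortlist around receptor dependence. Test each hit in AHR-deficient cells and matched cells with the receptor restored. Keep those that respond only when AHR is present, and rank them by their dose-response curves.

Then calibrate the antagonist for each finalist. Titrate the compound with and without 10 µM CH223191, going below its EC50, and include 1 nM TCDD to prove that blockade works. Divide the combination minus antagonist alone by the agonist minus vehicle to get the fraction retained.

Remember that the resistance evidence comes from brief hepatoma assays, and other laboratories' findings are mixed. Repeat the calibration in the immune cells before relying on CH223191 there.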